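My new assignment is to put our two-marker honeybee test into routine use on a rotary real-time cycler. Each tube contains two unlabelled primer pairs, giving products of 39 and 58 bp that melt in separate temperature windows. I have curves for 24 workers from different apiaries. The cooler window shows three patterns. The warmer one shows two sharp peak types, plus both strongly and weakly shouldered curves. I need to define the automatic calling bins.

I could widen a bin to take in the weak shoulders, but I would be guessing their genotype. Each product in this tube is still mostly primer, and each marker should have just one heterozygote shape.

If a worker has a variant under a primer on one chromosome, that allele may start amplifying late and never catch up. Its heteroduplex shoulder shrinks, and the software sees something like the homozygote of the matched allele. I cannot excuse a 5' position, since overwriting happens only after the primer has bound the original DNA. The rotor's even temperature cannot restore the allele ratio either.

First I will rerun those bees with the warmer marker alone, to exclude loading errors and interference between assays. If both shapes remain, I will sequence about 500 bp using flanking primers from a weak-shouldered bee, a strong-shouldered bee and a homozygote. The 5' effect is thinly documented, so I want to see both binding sites in full.

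If either varies, that pair gets replaced. I will set bins after revalidating the combined test with replicates and sequences from every group, homozygotes included.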